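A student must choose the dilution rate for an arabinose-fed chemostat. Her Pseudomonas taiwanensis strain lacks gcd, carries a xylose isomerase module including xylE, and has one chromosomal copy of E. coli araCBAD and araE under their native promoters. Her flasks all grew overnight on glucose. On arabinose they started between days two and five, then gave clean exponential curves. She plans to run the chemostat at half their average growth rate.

**1. Can these curves set the dilution rate?**

They cannot yet. Late, uneven takeoff suggests that mutants took over, so the slopes may not describe her strain. Glucose growth can hide a defect that appears upon induction.

**2. What should she change first?**

She should rebuild without araE and its promoter, before adding transport or raising expression. In this background, araE impairs arabinose growth even in single copy under native control, while araCBAD alone supports good growth. She should also retest colonies from separate late flasks and sequence the fast ones. Repeated stops or frameshifts in araE would support removing it.

**3. Which rate should she finally use?**

She should use half the slope of ln(OD) against time for the rebuilt strain, once its lag and rate both match the fast isolates. Results differ between labs, so she should check independent clones with and without araE for up to a week. Chemostats also keep sugar low, where added transport may be needed. If the minimal cassette fails there, she can test weak, graded transporter expression.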